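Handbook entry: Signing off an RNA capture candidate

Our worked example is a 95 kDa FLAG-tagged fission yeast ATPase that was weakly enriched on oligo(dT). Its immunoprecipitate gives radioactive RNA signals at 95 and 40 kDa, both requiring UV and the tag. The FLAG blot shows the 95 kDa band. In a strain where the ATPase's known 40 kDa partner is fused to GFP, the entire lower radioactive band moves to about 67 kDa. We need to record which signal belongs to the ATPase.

1. Assign the lower band to the partner, because all of it shifts when the partner is enlarged. Off-size label can come from a minor form or fragment of the bait when it coincides with a tag-reactive species, but an ATPase fragment would have stayed put here.

2. Score the ATPase at 95 kDa as usual, dividing background-corrected counts by unsaturated FLAG intensity to allow for recovery. No other labeled form needs scoring.

3. Record that the ATPase crosslinks to RNA, since label at its own mass depends on both irradiation and the tag.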